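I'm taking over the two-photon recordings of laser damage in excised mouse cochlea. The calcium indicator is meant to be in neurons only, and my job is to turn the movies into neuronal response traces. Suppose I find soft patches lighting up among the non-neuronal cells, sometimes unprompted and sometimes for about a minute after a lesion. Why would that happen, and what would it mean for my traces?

I wouldn't need stray expression to explain it. This tissue can brighten with no indicator, and non-neuronal regions commonly do so when only neurons express GCaMP. The reason is unsettled. Supporting cells might shrink and change the optics, or endogenous fluorescence might change. Evidence from wholly indicator-free animals is thin, so I want my own.

The duration won't help, since averaged GCaMP responses last about as long. Nor will PPADS identify the source, because it can reduce this activity too, at least outside the immediate damage response.

I'll ablate several sites in about three age-matched mice lacking indicator, keep my settings and analysis identical, and compare raw fluorescence changes between the two kinds of cochlea. I'll also stain for GFP and outline neurons and patches separately on standard-deviation projections, without assuming that this cleans the neuronal traces.

If control brightening is negligible, I'll analyse normally. Otherwise, I'll put indicator-free tissue in every condition and credit calcium only with the clear excess in verified neurons.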